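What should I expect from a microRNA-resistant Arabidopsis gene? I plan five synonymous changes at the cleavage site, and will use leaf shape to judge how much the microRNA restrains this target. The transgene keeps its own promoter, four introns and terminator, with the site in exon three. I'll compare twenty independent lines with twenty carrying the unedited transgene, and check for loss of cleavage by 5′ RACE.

Best answer: Insertion position is what most people would bring up, but twenty lines per construct should let you average over it. I'd look at the assumption that preserving the protein preserves everything else. An RNA is also scanned for processing signals, and letters changed to hide it from one destructive system may expose it to another. An assay for the first system will still report complete success.

Your site has intron donors upstream. If the changes form a usable acceptor, part of the protected RNA could be misspliced and probably degraded. Expect more target RNA, and altered leaves if this regulation matters, but if such missplicing occurs, probably a milder change than pure loss of cleavage would give. You could wrongly decide that the microRNA does little. This is an extrapolation from a single budding yeast gene, so it's a possibility to test in plants, with no predictable size.

The practical point is that a silent mutation can remove one decay signal and create another. Read the edited exon for new acceptors, meaning a pyrimidine, then adenine, then guanine, especially after a uridine-rich run, and pick other codons where needed. Make a second construct with a few codons deleted in frame across the cleavage site, provided the protein still functions. Run RT-PCR from exon two to exon four and sequence any extra products.

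If the synonymous version is weaker, test its dependence on the donor. Simply mutating a needed donor would spoil the normal message, so remove that intron cleanly from both edited constructs and the control, and recheck junctions. The missing effect should return if that donor was responsible. Judge the microRNA's contribution from a version that resists cleavage and gains no junctions.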